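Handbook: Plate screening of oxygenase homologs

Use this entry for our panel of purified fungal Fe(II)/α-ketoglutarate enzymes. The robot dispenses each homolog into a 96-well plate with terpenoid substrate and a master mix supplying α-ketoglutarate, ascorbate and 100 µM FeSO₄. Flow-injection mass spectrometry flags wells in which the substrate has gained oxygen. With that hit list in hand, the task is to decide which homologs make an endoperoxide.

Each signal reflects both enzyme turnover and whatever happens afterward in the well. Unbound Fe(II), kept reduced by ascorbate, can cleave an endoperoxide and rearrange it to an isomer of identical mass. Retest the hits using a master mix without iron.

1. Purify without chelators, so that copurified iron can support catalysis.
2. **Add no iron to the primary wells.** Combine 50 mM Tris-HCl (pH 7.5), 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and about 10 µM enzyme. Incubate at 30 °C for 2.5 hours, also sampling earlier.
3. Give duplicate wells 100 µM FeSO₄ to reveal what supplementation changes.
4. Test cofactor dependence with separate wells containing 1 mM EDTA or lacking α-ketoglutarate. Tightly bound iron may resist EDTA, so surviving activity does not establish metal independence.
5. Quench without acid, which can also rearrange products. EDTA at this stage cannot reverse earlier damage.
6. Inject through a column, because flow injection cannot separate isomers. Compare retention times at +31.990 and +47.985 Da. Suspect any peak that replaces another of equal mass in the supplemented well. If available, use the metabolite from a strain blocked at the next step as a reference.
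7. Scale up the condition that preserves the original product. Treat a little with Fe(II) and ascorbate without enzyme, and look for the isomer. This check matters because the explanation fits peroxide chemistry but has little direct evidence in enzyme assays.
8. Support NMR with hydrogenolysis over palladium on carbon, since NMR shows O–O bonds only indirectly. Expect +2.016 Da, although rearrangement or intractable mixtures are possible.

Inactive homologs may lack metal. Load them with iron and desalt, or titrate up to about one equivalent, judging by product identity. Wherever paired wells give the same products, the ordinary master mix is fine.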